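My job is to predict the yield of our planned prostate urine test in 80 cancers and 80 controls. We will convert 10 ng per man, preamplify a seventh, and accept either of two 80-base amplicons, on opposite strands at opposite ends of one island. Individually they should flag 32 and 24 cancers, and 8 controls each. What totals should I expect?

Both readouts rely on a very small scoop of shredded material. If the informative pieces are few, a scoop can contain one kind and lack another, which probably loosens the agreement between related tests. My scoop is about 430 copies per target before losses, mostly normal. Writing down 32, as though the weaker assay's patients were all among the stronger one's, would probably undersell the test.

Different regions and strands often catch different men in urine this scarce, so I'll begin at independence: 32 + 24 − 768/80 = 46.4. Keeping 0.7 of the excess over 32 gives about 42 cancers. Controls climb too, to 15.2 under independence and about 13 after discounting. I'll submit 42 and 13, flag the 0.7 as weakly supported, and re-estimate it from pilot urines, bootstrapping patients for an interval.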